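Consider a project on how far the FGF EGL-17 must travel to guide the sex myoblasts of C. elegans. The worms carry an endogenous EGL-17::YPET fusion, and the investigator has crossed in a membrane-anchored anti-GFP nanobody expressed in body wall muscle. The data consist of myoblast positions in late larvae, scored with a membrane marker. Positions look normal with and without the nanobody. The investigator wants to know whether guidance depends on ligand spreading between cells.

Image the muscles for captured ligand before interpreting these positions, and if there is none, build a sink from the ligand's own receptor. The nanobody trap, Morphotrap, captures Wnt but can fail with EGL-17::YPET despite the compatible tag, for unknown reasons. Normal migration with an empty trap says nothing about dispersal.

1. Choose EGL-15(5A), the isoform that EGL-17 requires. Isoform 5B serves the other FGF, LET-756.
2. Express it in body wall muscle, which normally accumulates no ligand, using Pmyo-3>egl-15(5a)::SL2::2x mKate2::PH. The membrane marker is translated separately.
3. Insert one copy at a safe harbour with Cas9 and a self-excising cassette. Cross in the tagged ligand and Phlh-8>2x mTurquoise2::PH to outline the myoblasts.
4. Confirm capture by spinning disk microscopy, since everything else depends on it. Muscles near the source should carry ligand only when the sink is present. Remove gut autofluorescence by subtracting a channel excited at 445 nm and collected near 642 nm. Capture is established for mNeonGreen-tagged ligand and should be independent of the tag, but check it for YPET.
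5. Score both myoblasts after migration should have ended, staging by the gonad or vulva. Normal cells centre over the uterine cells and P6.p. Expect about half to be misplaced, mostly too far posterior.
6. Measure ligand within each cell outline in a z-projection, ideally with a photon-counting camera. Use only correctly positioned cells in both genotypes, because distance from the source affects uptake. Compare matched stages with a Mann–Whitney test, expecting reductions at both the one-cell and eight-cell stages.

Depletion is partial, and a little ligand can suffice for migration. Inspect the muscles, because an intact receptor might signal or bind other ligands, and assess adult muscle patterning separately. A bystander sink is unsuitable for ligands delivered only through contacts. To abolish dispersal, edit the locus to tether the ligand to the membrane.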